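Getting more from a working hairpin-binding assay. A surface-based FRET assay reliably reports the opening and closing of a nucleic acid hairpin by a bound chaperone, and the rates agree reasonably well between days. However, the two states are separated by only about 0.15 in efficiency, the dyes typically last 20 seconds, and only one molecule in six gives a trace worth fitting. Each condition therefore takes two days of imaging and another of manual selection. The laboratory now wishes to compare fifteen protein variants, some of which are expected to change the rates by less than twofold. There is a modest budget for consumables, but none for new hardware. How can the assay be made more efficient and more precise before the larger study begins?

I would improve the construct first, since better contrast helps both precision and automatic selection.

1. Screen two or three labeling positions, aiming for a separation above 0.3, and confirm that wild-type rates hold.
2. Find out why traces fail. Repurify the hairpin if acceptors are missing, dilute it if spots overlap, or improve PEG passivation if protein sticks.
3. Extend dye life with fresh oxygen scavenger, 2 mM aged Trolox and the lowest workable laser power. Aim for five to ten frames per short dwell.
4. Automate selection using fixed brightness and bleaching criteria, then fit each condition globally with a hidden Markov model, as in tMAVEN.

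If relabeling disturbs binding, keep the original construct and rely on the other steps. Measure each variant on three days alongside wild type, first checking that wild-type replicates agree within about 20%.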